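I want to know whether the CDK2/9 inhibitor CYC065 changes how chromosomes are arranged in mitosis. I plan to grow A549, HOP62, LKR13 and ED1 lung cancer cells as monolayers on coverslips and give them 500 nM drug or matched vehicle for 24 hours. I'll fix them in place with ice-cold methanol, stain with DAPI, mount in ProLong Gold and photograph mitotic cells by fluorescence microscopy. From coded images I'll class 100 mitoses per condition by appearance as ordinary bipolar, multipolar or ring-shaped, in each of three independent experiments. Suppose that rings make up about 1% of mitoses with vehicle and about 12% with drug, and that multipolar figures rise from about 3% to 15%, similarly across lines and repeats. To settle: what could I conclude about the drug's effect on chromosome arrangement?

My first question is whether a ring could simply be a normal metaphase plate seen along the spindle axis. Cells attached to glass usually hold their spindles roughly parallel to it, so their plates appear as bars, and fixing them in place preserves that orientation. The vehicle cultures suggest that face-on views contribute at most about 1% at baseline. To explain 12%, the drug would have to stand roughly one spindle in nine nearly upright in all four lines. That seems unlikely, particularly as a face-on plate usually looks more like a filled disc, and tilting would not explain the extra multipolar figures.

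I also wonder how much DAPI can say about the cause. It shows chromosomes but not poles, so a ring could reflect a monopolar spindle or a stalled prometaphase. Abnormal mitoses may also last longer and accumulate in a fixed sample. Both points limit the mechanism I could claim, but the shift would still be real.

I would conclude that 500 nM CYC065 for 24 hours disturbs mitotic chromosome arrangement in these lines, raising ring-shaped and multipolar figures together from about 4% to 27% of mitoses. Tubulin and centrosome staining would identify the underlying spindles, while cell fate and dependence on CDK2 would need separate experiments.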